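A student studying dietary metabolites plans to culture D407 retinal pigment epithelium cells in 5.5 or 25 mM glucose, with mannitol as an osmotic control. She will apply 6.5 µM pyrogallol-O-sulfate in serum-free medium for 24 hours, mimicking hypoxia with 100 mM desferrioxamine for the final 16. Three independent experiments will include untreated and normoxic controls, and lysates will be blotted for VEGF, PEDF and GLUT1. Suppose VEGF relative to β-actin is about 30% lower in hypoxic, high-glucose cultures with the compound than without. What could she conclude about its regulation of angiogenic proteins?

Let's imagine the 30% drop repeats, yet her conclusion proves wrong. What could the controls have missed? Desferrioxamine normally mimics hypoxia at around 100 µM, and her plan says 100 mM. As the usual mesylate, that is about 66 g/L, adding roughly 200 mOsm/L. Mannitol matched to the glucose covers only about 20. After 16 serum-free hours, we should expect severe osmotic stress, iron depletion and probably substantial cell death. Her normoxic controls would look healthy, and equal protein loading could give tidy actin bands from the survivors. A modest difference in injury could easily produce a 30% change.

We also have to remember that VEGF is secreted, so less in the lysate could reflect more release or leakage. With damaged cells, that is a serious alternative to reduced production.

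As written, she could conclude only that cell-associated VEGF was lower in severely stressed cultures, which doesn't establish regulation of angiogenic proteins under hypoxia. She should check for a unit error, use about 100 µM, confirm viability and HIF-1α induction, and measure VEGF in the medium too. If the drop holds, we could say the compound lowers VEGF in this model, with PEDF and GLUT1 judged on their own results.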